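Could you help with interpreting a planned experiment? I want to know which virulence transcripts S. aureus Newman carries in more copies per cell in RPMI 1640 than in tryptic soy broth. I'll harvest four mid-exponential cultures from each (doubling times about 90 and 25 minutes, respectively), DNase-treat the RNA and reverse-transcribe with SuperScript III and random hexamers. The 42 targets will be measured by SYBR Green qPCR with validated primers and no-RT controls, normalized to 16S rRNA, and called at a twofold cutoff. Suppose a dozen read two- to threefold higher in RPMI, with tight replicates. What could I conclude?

Let's suppose the dozen turn out not to be more abundant per cell, despite good primers, clean no-RT controls and tight replicates. Where could we have gone wrong? We measured target divided by 16S, so reading that as copies per cell requires equal 16S per cell in both media. None of our controls tests that.

Bacteria adjust ribosome content to growth rate, and our doubling times differ 3.6-fold. The slower RPMI cells could easily contain roughly two- to fourfold less rRNA each, even though both cultures are mid-exponential. If 16S falls threefold while a transcript stays constant, we read a threefold increase in every replicate. The likely bias is as large as our whole signal.

Would thirty other targets that failed to rise reassure us? Not much, because slow cells usually contain less mRNA too. Those targets could have fallen along with 16S while our dozen held steady. Switching to a housekeeping mRNA would leave the same uncertainty.

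We can conclude that these twelve are higher relative to 16S in RPMI, but we cannot say they have more copies per cell, and many may be unchanged or even lower. To find out, we should count cells in each harvested sample, allowing for staphylococcal clusters, add a known amount of external RNA standard at lysis, and check that lysis is comparable. We can then calculate copies per cell and apply the twofold cutoff to those values.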